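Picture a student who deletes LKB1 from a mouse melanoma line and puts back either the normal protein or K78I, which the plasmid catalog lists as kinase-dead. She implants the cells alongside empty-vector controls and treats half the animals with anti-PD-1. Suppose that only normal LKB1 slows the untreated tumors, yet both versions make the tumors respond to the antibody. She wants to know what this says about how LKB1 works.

You may be tempted to say that the drug response needs no catalysis. But K78I is reported to keep around a tenth of its activity. If slowing growth takes a lot and drug sensitivity takes a little, you get exactly her pattern. Even transcription can look nearly normal with K78I, whereas inactive D194A leaves it looking like the knockout.

So her key move is to add D194A at the same protein level. She should also blot phospho-AMPK in every line, diluting wild-type lysate into knockout lysate to prove she can see below ten percent.

Then, for each outcome, she divides the mutant's difference from empty vector by wild type's difference from empty vector. If K78I rescues and D194A fails, a little activity probably suffices, provided D194A still localizes and binds its partners properly. If neither rescues, more activity is probably needed. If both rescue, she has support for kinase independence.

The evidence for this explanation is firmer for transcription than for immunotherapy, so she needs to treat the D194A tumors too.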